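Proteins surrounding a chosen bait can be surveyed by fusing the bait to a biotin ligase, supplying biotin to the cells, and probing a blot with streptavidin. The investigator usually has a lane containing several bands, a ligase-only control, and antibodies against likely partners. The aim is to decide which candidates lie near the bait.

Each band forms as nearby protein acquires biotin, so signal ≈ local amount × proximity factor × ability to accept biotin. Ranking by distance alone can fail because a poor acceptor stays faint even when it carries the ligase. If an expected partner is missing, confirm its presence by antibody, then make it the bait and compare with the control. Weak self-labeling alongside strong neighbor labeling suggests a poor substrate. If self-labeling is strong, also consider tag position or abundance. Strong, specific labeling in either direction supports proximity, while two negatives remain inconclusive.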